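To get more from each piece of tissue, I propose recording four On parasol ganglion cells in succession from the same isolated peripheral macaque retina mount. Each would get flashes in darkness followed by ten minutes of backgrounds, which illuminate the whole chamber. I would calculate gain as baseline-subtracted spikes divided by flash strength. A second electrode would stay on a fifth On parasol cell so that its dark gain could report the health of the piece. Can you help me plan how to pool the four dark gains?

The usual approach treats each cell's opening block as fresh, but your last three cells will already have seen backgrounds. In isolated peripheral macaque retina, background light nudges On parasol dark gain upward from just below its peak. That could bias your pool and make your monitor cell seem to drift.

Follow the monitor at about 0.05 photoisomerizations per rod per second, where gain is reproducible. Before pooling, test a fresh piece with two or three unchanging flash strengths. Measure the monitor's dark gain before and after a dark wait equal to the entire four-cell session. Then measure the dim reference, play all the backgrounds, and repeat the reference and dark measurements.

If the reference or unexposed dark gain shifts beyond trial scatter, wait and retest, excluding persistent shifts. If nothing shifts, pool as planned.

If only dark gain after light shifts, don't count on a short rest between cells, since the recovery time has not been pinned down. First try recording all four cells in darkness before any background, and pool those values.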